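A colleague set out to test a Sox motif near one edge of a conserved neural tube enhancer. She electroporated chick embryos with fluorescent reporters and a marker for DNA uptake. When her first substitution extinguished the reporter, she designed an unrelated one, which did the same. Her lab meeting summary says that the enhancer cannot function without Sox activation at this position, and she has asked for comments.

The second substitution was a sensible guard against creating a new binding site, but the conclusion is premature. Either mutation might spoil a local protein assembly and thereby switch off sequence that could function alone.

The missing comparison is an enhancer lacking the entire neighborhood. She should trim that edge past the motif to two different depths, since a motif-only deletion may be just as disruptive. Truncations can behave differently between systems, so wild type and mutants belong in the same experiment. For each, she should record the proportion of successfully electroporated embryos expressing the reporter, plus its domain and intensity.

If trimming also weakens expression, activation gains support, with the caveat that adjacent sites were lost. If expression remains, "cannot function" is wrong. She should then invert 50–80 bp around the motif, with and without a substitution, at two pairs of breakpoints. Recovery alongside an active unmutated inversion would support disruption, though precedent is scant.

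Sox could still be a real activator whose opposing repressor was trimmed away. Before abandoning it, especially without recovery, she should mutate neighbors alone and with the Sox substitution. Raised or restored expression would suggest that repressor.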